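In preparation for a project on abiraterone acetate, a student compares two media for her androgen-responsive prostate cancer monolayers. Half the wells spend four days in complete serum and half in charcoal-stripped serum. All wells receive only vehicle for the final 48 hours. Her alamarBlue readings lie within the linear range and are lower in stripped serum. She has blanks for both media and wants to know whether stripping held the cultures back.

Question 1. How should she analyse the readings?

Divide the stripped-serum signal by the complete-serum signal, after subtracting each medium's blank. The lower value supports the ordinary conclusion that stripping held the cultures back.

Question 2. When can this assay suggest cells that are not there?

Abiraterone acetate or enzalutamide can increase dye reduction per cell in androgen-deprived monolayers, lifting fluorescence with no gain in DNA or ATP.

Question 3. Does that alter her conclusion?

It does not, because no well received either drug. Stripping alone lowers fluorescence, DNA and ATP, so she can report her comparison as planned.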